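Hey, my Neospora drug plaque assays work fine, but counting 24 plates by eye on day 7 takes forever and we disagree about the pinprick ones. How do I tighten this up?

Scan the plates and let Fiji count them with a fixed size cutoff. Put dry, stained plates on a flatbed at 1,200 dpi, ideally in transmission mode, then use one macro to crop each well, threshold and run Analyze Particles. The ViralPlaque macro is a ready-made alternative.

To set the cutoff, check about 20 pinpricks under the microscope for parasites, and choose a minimum area that excludes the holes in uninfected wells. Validate it against a dozen wells you both count blind, then lock it.

Record plaque size and total cleared area as well as number, since pinpricks in treated wells may be real, slowed plaques. If uneven staining defeats the threshold, train ilastik on a few images. Your old plates are ideal for setting this up.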